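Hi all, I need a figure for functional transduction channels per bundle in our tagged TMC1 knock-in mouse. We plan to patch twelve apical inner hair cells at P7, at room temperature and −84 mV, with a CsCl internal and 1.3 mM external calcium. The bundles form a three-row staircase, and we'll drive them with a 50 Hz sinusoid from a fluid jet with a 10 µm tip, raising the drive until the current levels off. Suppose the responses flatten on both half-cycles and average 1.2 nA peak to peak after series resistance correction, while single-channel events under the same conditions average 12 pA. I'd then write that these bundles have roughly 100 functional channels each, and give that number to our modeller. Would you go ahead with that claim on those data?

Dividing 1.2 nA by 12 pA gives 100, provided the response runs from all channels shut to nearly all open and the unitary current applies to the intact bundle.

The drive matters most. Too little leaves channels unopened, while too much breaks tip links. Flattening on both half-cycles argues against the first, and stopping once the current levels off limits the second. Uneven recruitment of a three-row staircase would be a serious concern with a stiff probe, but a 10 µm jet is about as wide as a typical bundle and does not depend on contact with individual stereocilia. Peak to peak is also the right measure, since it includes channels open at rest.

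A very slow stimulus would allow adaptation to reduce the response, whereas a very fast one would outrun the jet or the clamp. At 50 Hz, the rise from rest to peak takes 5 ms, ample for activation. Some adaptation can occur in that time, but it mainly shifts the operating range, which a saturating drive overcomes.

Lower calcium would relieve pore block but eventually endanger the links, and higher calcium would shrink the current. At 1.3 mM the links are stable, and the partial block cancels because both measurements share the same conditions. Voltage error would not cancel, since it chiefly affects the larger current, but series resistance has been corrected.

The remaining question is whether a 12 pA event represents one channel. With reversal assumed near zero, it corresponds to about 140 pS, within the usual range for these channels. Tightly coupled openings cannot be strictly excluded, but nothing here points to them. Assuming a typical 50 to 70 tip links, the result also gives a plausible one to two channels per link. Any effect of the tag on conductance is already included by measuring events in the knock-in itself.

The claim can go ahead with good confidence, and the modeller can use roughly 100 functional channels per bundle for P7 apical inner hair cells of this line.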